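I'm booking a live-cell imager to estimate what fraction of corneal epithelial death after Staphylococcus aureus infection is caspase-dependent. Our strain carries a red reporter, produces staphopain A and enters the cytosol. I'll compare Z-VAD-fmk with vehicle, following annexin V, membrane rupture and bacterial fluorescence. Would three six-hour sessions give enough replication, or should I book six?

Before counting sessions, look at how that fraction is obtained: it's the difference made by one compound. When a compound suppresses two routes to an outcome, the difference contains both, however often you repeat it. In DNA replication research, mirin's rescue of reversed forks is credited to blocked degradation, although it may also encourage those structures to form.

Your second route could be bacterial. Z-VAD-fmk inhibits purified staphopain A, and this protease promotes epithelial death complete with blebbing and annexin V staining. Nobody knows how much protection that explains inside cells, but extra sessions might only sharpen an overestimate. Your red channel won't expose it, because early replication is normal without the enzyme.

Start with three longer sessions, each comparing drug and vehicle across wild-type, protease-deficient and complemented strains, with matched uninfected wells. Allow ten hours or more initially, since losing the protease only delays death, and the mutant must kill enough cells for protection to be measurable. Continued protection there would point to another target, while its loss would leave caspases acting downstream as a possibility. Reserve wells for caspase-knockout cells as well, and use the variation in their comparison with parental cells to decide how many more sessions to book.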